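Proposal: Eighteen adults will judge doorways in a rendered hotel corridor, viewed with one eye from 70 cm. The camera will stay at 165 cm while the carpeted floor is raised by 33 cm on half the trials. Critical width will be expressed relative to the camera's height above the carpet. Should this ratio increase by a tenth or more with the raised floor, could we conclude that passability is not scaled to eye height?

Review: The inference treats a property of the stimulus as though it were a measurement of the observer. A test built that way examines two claims together: that people perceive the reference as specified, and that they use it. A failure cannot say which claim was false.

Here the untested claim is that experienced eye height falls from 165 to 132 cm. Yet perceived eye level can lie a quarter or so of eye height from the vanishing point, in either direction. It can also shift upward with the floor, for reasons not understood. Observers who scaled perfectly to a smaller experienced drop could produce your increase, and you would count them as evidence against scaling.

Please add a final block under identical viewing conditions, with a 90 cm doorway. Have each participant set a thin line to perceived eye level eight times per floor, balancing top and bottom starts, randomizing scenes and including a blank screen to reveal unrelated bias. Multiply the mean line's on-screen height above that condition's doorway base by simulated doorway distance, and divide by your 70 cm.

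If subjective scaling holds, critical width over this height should stay constant within participants. Evidence for that is still thin, so present both subjective and geometric ratios with confidence intervals.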